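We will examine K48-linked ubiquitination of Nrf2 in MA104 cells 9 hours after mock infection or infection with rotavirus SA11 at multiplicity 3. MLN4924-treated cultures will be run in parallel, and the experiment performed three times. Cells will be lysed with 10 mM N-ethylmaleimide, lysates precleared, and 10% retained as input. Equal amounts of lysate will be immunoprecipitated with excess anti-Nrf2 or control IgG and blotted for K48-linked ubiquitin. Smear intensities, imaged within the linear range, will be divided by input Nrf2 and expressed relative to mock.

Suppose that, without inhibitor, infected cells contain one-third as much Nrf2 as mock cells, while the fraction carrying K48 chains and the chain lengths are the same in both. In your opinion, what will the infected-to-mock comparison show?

My first thought is that equal amounts of lysate put three times as much Nrf2 into the mock immunoprecipitation. Could that distort the comparison? It would if the antibody were limiting, because both tubes might then capture similar amounts, and dividing by input would inflate the infected value by up to threefold. But the antibody is in excess and imaging is linear, so capture and signal should track the Nrf2 present. The input band mostly represents unmodified protein, but with the same modified fraction in both samples it remains a proportional denominator.

Next I wonder what else the handling does. N-ethylmaleimide blocks cysteine deubiquitinases, but it also alkylates Keap1, Nrf2 and the ubiquitin-conjugating enzymes. That helps by stopping chain addition after lysis, and any effect on an Nrf2 epitope should be shared by both samples. Preclearing and removing the input likewise take about the same proportion from each.

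The beads and antibody could also contribute signal, through sticky ubiquitinated proteins, Nrf2 partners or immunoglobulin bands. A fixed background matters more when divided by a smaller input: if it equalled a tenth of the true mock smear, the ratio would rise to about 1.2. The control IgG lane will reveal nonspecific background for subtraction, and I see nothing here to suggest that ubiquitinated partners would dominate the smear.

I therefore expect the raw K48 smear from infected cells to be about one-third of mock, with a similar size distribution. Dividing by an input that is also one-third gives an infected-to-mock ratio of about 1, correctly showing unchanged K48 ubiquitination per unit of Nrf2. The parallel MLN4924 cultures should accumulate Nrf2 with less ubiquitination per molecule wherever turnover depends on cullin ligases, but they do not enter this comparison.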